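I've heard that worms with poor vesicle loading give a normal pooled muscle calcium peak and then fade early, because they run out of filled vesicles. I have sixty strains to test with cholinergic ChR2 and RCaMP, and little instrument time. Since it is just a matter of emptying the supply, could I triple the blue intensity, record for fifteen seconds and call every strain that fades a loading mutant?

Both halves of that shortcut depend on depletion, which is only one possible explanation. Muscle adaptation or an earlier peak shifting the curve could also produce the decline, so brighter light need not bring it forward. At the working intensity, *unc-17(e113)* falls below wild type only after roughly 20–25 seconds, when you would already have stopped. Priming and recycling mutants can fade early too, so fading cannot diagnose a loading defect.

Here is the plan I would follow.

1. Keep 120 seconds of blue light at 1.4 mW/mm².
2. Remove baseline and the blue-light offset, then examine raw peaks alongside traces divided by their own peaks.
3. Begin with *unc-17(e113)* and two wild-type pools in three replicates, at standard and dimmer light. Use the decline only if it reproducibly clears wild-type scatter.
4. Save time in the analysis by trying the mean normalised signal over 90–120 seconds, validated on fresh controls.

Leave non-fading strains unresolved, since the priming mutant *unc-18(e234)* would be among them. Book the full two minutes per well, and report early faders as candidates with the faulty step unassigned.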